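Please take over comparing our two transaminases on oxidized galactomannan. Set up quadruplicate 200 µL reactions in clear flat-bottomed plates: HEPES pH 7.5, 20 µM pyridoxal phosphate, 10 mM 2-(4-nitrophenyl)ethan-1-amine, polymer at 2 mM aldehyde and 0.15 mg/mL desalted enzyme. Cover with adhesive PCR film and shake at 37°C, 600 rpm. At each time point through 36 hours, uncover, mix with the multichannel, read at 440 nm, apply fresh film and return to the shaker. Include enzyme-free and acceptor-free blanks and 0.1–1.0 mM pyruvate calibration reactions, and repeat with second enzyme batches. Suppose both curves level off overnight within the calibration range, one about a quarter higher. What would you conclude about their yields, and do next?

A plateau measures attainable yield only if the reaction stops for lack of usable substrate. These curves level off within a calibration ending at 1.0 mM, against 2 mM aldehyde, so apparent conversion is at most about half. Donor exhaustion is unlikely to explain that. Even allowing one molecule for transamination and another for colour formation, roughly 8 mM of the original 10 remains, less any reversibly bound to polymer. Precipitation of the coloured coproduct should also pull the equilibrium forward.

The remaining aldehydes may be inaccessible, but the catalyst could equally have stopped. Assuming 50 kDa subunits, the enzyme is roughly 3 µM, with only about seven cofactor molecules per site. Overnight shaking at 37°C with excess amine and a reactive aldehyde coproduct can cause cofactor loss and inactivation. A plateau one quarter higher could therefore simply mark the longer-lived enzyme, and second batches would reproduce that difference.

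Evaporation seems less troubling, since the wells are sealed between brief readings, and modest water loss raises concentration while shortening the light path. The blanks cover colour from donor reacting with polymer or enzyme alone.

They do not cover how the product is dispersed. The red material is poorly soluble, so its signal depends on particle size, settling and losses to tips and film. Viscous galactomannan may suspend it differently from the pyruvate standards, and newly formed polymer amines may crosslink with remaining aldehydes and add turbidity. Mixing helps with settling but cannot make these responses equivalent.

The result should be read as a higher apparent endpoint, with a substantial risk that it misstates attainable yield. Next, add fresh enzyme with cofactor to plateaued wells alongside buffer-only additions, since a renewed rise would indicate catalyst failure. Then measure amine incorporation directly on thoroughly washed polymer, for example by nitrogen analysis. Until then, the ranking remains uncertain.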